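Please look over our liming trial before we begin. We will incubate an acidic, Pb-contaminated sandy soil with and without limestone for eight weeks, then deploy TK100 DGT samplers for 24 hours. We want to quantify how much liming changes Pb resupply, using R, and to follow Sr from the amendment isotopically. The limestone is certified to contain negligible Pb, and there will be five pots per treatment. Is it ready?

Reply: People often ask whether the amendment brings in Pb of its own, which your certificate rules out. What concerns me is that the treatment changes the soil's resistance to a disturbance caused by the measurement. In any such design, a change in the artefact gets counted as a treatment effect.

The disturbance here is acid released by TK100, which probably mobilises sorbed Pb. Your unlimed sand should be more vulnerable than the limed pots, so its R may be inflated more. Liming would then appear to cut resupply by more than it does.

Expect TK100 to give around three to ten times the Chelex Pb value, with weakly buffered soil likely to be near the top. Even carbonate-bearing soil can show a threefold excess, so neither treatment provides a trustworthy baseline, and the errors can't be assumed to cancel.

Add a Chelex sampler to every pot, keeping moisture, temperature and exposure equal. Calculate R against each pot's own soil solution, and test the liming effect on those values alone. Use the TK100 samplers to trace the Sr isotopes.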